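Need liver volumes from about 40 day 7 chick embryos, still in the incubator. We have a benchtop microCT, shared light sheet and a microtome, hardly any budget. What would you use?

I'd use the microCT with iodine staining. It's cheap, shows the liver clearly and needs no clearing or sectioning.

Collect into cold PBS, record the Hamburger Hamilton stage, decapitate and fix overnight in 4% paraformaldehyde. Rinse, then rock each trunk for 24 to 48 hours in about 10 ml of 1% iodine and 2% potassium iodide, in the dark. Make this in phosphate buffer at about pH 7, since acidification causes much of the shrinkage. Mount in 1% agarose and scan promptly, starting around 50 to 60 kV with 8 to 10 µm voxels.

In 3D Slicer, which is free, outline the liver every fifth to tenth slice, use Fill between slices and read the volume from Segment Statistics. Try two spare embryos first while the rest wait fixed, and stain longer if the liver centre looks dark. Then keep timings identical and mix groups across batches, because every volume will include some shrinkage.

If scanner time is expensive, use the microtome and Cavalieri point counting on about ten evenly spaced sections per liver, with a random start. That also gives you histology, but means more labour and shrinkage. I'd only choose the light sheet if you need fluorescent labels, as blood-rich liver is awkward to clear.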